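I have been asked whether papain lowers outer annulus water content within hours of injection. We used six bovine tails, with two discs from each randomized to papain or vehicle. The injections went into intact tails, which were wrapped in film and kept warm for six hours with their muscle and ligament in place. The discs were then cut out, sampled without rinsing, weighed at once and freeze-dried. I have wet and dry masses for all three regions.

Can I trust the vehicle group as my reference? I would hesitate if these were isolated discs swelling freely in medium. There, the control outer annulus can rise above its fresh water content, making papain discs look dehydrated when they are near the native level. Day 0 discs from the same animals are then needed to show which group moved. Labs report mixed results on that swelling, so I would check fresh against vehicle discs if we ever moved to culture.

These discs, however, stayed inside wrapped tails and never met a bath or a rinse. They had no medium to absorb, and the vehicle injection accounts for the injected fluid. The ordinary comparison answers the question.

I will calculate water (%) = 100 × (wet − dry)/wet, take papain minus vehicle within each tail, and report each region's mean difference with a confidence interval adjusted for three comparisons. I will also assay glycosaminoglycan to confirm digestion. If the papain annulus is clearly drier, I will report that papain lowered its water content.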